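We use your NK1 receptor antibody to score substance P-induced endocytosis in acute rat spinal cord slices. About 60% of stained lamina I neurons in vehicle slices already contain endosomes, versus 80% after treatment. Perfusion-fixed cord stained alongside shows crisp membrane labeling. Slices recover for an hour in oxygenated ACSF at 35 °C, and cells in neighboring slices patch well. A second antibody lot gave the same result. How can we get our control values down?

The likeliest cause is endogenous substance P released during dissection and slicing, with endocytosis following on warming. To locate the step, fix slices immediately after cutting, after recovery and after vehicle.

- Limit release by cutting in ice-cold sucrose ACSF with 0.5 mM calcium, 7 mM magnesium and 1 mM kynurenate. Avoid pulling the dorsal roots.
- If counts climb during recovery, add 1 µM TTX and keep magnesium high. Omit any peptidase inhibitors until treatment.
- Extend recovery to two or three hours so receptors can recycle.

If controls stay high, include 1 µM RP 67580, an antagonist potent at rat NK1, during cutting and early recovery. Wash for at least 30 to 60 minutes, and confirm that substance P still gives a full response.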